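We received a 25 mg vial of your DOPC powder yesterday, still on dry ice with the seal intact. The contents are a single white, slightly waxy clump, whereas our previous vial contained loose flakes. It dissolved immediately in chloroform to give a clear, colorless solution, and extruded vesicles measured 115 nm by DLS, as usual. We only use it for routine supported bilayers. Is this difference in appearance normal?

Yes, that is normal, and you can use this vial as usual. Dry DOPC can look like loose flakes or a single waxy clump, depending on how it was dried and on small differences in moisture and temperature history. An intact seal, a clear, colorless solution and your usual vesicle size are all consistent with good material, so routine supported bilayers call for no further testing.

Store the chloroform stock at −20 °C in glass with a PTFE-lined cap, ideally under argon or nitrogen, and let it reach room temperature before opening to avoid condensation. DOPC picks up moisture readily and becomes awkward to weigh, so with future vials it is easiest to dissolve the entire contents, for example in 2.5 mL for a 10 mg/mL stock.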